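Dear student,

To get more of a sugar-bearing antibiotic from E. coli, engineers delete pathways that compete for the sugar's precursor. This can help enormously even when every scaffold molecule already carries its sugar, because total output may have collapsed without leaving unfinished material. Why it collapses is unknown. What carries over is that, where a supply is contested, one healthy indicator can coexist with very little product.

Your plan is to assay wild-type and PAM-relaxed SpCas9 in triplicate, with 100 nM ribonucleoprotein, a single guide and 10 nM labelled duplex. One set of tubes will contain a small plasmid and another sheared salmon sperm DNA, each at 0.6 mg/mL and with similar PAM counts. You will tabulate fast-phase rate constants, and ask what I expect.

You also have a contested supply and a single indicator. Competitors can reduce how much gets made while the part that succeeds looks normal. Your added DNAs resemble the rival pathways, Cas9 the precursor, and the rate constant that reassuring conversion figure. This is a likeness of pattern only, but your wild-type entries could persuade you that the two DNAs are nearly equivalent.

They are far from it, as is known from observation rather than theory. Expect the wild-type fast phase to slow severalfold in either, but to account for only about a fifth of the target in sheared DNA. Expect the relaxed variant to be some 40 to 200 times slower in plasmid, and undetectable in sheared DNA.

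Give each competitor its own titration at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, sampled from seconds to two hours. Don't normalize to the endpoint. Add an amplitude column to your table, enter flat curves as detection limits, and compare rates at a dose where both enzymes cut measurably.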